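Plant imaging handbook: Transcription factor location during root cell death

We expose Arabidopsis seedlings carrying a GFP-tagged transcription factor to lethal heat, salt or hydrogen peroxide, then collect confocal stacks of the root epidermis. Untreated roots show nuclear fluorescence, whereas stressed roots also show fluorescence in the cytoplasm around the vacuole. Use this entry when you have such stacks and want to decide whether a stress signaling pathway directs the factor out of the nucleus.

Cytoplasmic fluorescence can arise when a signal relocates one protein or when a dying cell stops retaining many. Heat might do one and salt the other, so matching images do not establish common signaling.

1. Obtain a line expressing a similarly sized nuclear paralog with the same tag, because size affects escape. Substitute an unrelated soluble nuclear protein if the family shares regulation. Avoid histone markers, which stay bound to chromatin.

2. Image both lines under all three stresses, in the same root zone and at matching times before cells collapse. A control for one stress cannot vouch for another.

3. Subtract background and divide integrated cytoplasmic signal by cytoplasmic plus nuclear signal. Compare changes with the spread among untreated seedlings, and check endogenous proteins by fractionation, since tags can alter behavior.

4. Record a stress as selective relative to the paralog only if the factor moves alone. These stresses justify pathway experiments.

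5. If both move, record release as not specific to the factor. Its cause remains unknown, so test an inert nuclear reporter before calling it leakage.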